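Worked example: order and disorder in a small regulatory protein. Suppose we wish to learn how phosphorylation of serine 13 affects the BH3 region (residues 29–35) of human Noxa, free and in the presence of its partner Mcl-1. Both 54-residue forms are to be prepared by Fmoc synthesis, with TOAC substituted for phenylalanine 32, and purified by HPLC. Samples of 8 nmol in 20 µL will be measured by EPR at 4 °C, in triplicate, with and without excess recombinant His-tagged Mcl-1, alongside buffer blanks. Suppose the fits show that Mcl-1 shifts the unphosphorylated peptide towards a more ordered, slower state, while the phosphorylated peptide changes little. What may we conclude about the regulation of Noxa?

We may conclude that phosphorylation of serine 13 suppresses the ordering of the BH3 region that Mcl-1 otherwise induces. This supports a model in which phosphorylation restrains Noxa by hindering its normal engagement with Mcl-1.

TOAC is rigidly built into the backbone, so its spectrum reports motion of the peptide at that position. A small, flexible peptide moves quickly, whereas one that folds against a larger partner moves more slowly and over a narrower range. The unphosphorylated form makes this transition, and the phosphorylated form largely fails to.

We should ask whether the probe has spoiled the interaction, because phenylalanine 32 lies on the binding face and replacing it may well cost affinity. If that explained the weak response, however, the unphosphorylated peptide should also respond poorly, since it carries the same substitution. Its shift shows that labelled Noxa can still engage Mcl-1. The concentration helps here: 8 nmol in 20 µL is 400 µM, so with excess partner, even a dissociation constant weakened to tens of micromolar would leave most of the peptide bound. The label may alter absolute affinities, but the difference between these two peptides is the phosphate.

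Thus, a modification some sixteen residues before the BH3 region controls how that region responds to its partner. The simplest interpretation is that unphosphorylated Noxa binds and becomes ordered, while phosphorylation favours a state less able to do so.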